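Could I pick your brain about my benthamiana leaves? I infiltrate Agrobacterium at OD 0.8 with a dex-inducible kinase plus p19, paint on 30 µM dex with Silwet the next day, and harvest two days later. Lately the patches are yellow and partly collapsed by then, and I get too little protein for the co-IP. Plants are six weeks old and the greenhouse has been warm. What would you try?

I'd harvest much earlier, about 6 to 12 hours after dex. Two days of kinase expression may well be killing the tissue, and heat and a heavy inoculum would both make that worse.

Next time, use four- to five-week-old plants at 22 to 24 °C, with the kinase strain at OD 0.3 and p19 at 0.1 to 0.2. Wait two days before inducing, use 10 µM dex, and keep Silwet around 0.01%, since it can scorch leaves. Blot discs taken at 0, 4, 8 and 24 hours, and choose the earliest time with a good band.

On the same leaves, compare the kinase with an empty vector or inducible GFP, each painted with dex or a solvent and Silwet mock. Collapse only with the induced kinase implicates the kinase. Collapse in both dex patches suggests the induction system, as GVG can be toxic by itself. Damage in the mocks too points to the bacteria, heat or Silwet.

If the kinase kills even with short induction, try a kinase-dead version, which often still binds partners, though you could lose a phosphorylation-dependent interaction. For the co-IP, pool 1 to 2 g of tissue that is still green and extract cold with protease and phosphatase inhibitors plus PVPP.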